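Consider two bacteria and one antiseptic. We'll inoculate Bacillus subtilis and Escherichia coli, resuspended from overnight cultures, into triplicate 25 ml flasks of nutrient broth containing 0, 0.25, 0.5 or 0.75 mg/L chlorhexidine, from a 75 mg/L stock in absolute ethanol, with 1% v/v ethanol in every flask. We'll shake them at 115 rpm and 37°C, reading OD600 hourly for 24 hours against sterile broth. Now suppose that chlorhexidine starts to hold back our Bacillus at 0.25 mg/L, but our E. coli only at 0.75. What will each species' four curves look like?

My first thought is that ethanol could inhibit growth and make the antiseptic look stronger. But 1% is well below the several percent that seriously slows these species, and every flask gets the same amount. It would have to sensitise the cells strongly to distort the dose response, which seems unlikely.

Next I ask what turbidity measurements assume. They work best on evenly dispersed cells that stay intact, as E. coli does. B. subtilis can clump, form a surface film or lyse once nutrients run out. Shaking at 115 rpm should keep it reasonably dispersed during active growth, so I expect this mainly to make the late readings uneven, without hiding the earlier differences. Chlorhexidine can also precipitate with broth components, but less than 1 mg/L is too little to add appreciable turbidity.

So I expect both untreated cultures to show a short lag, a rapid rise and a plateau, with Bacillus possibly declining late. For E. coli, the 0, 0.25 and 0.5 mg/L curves should nearly overlap, while 0.75 mg/L rises later or more slowly and may catch up by 24 hours. For Bacillus, 0.25 mg/L should already trail the control, 0.5 should be held back further, and 0.75 should be the most suppressed, possibly staying flat. The thresholds alone don't tell me whether those higher doses prevent growth or just delay it while survivors recover, but the Bacillus curves should fan out with dose while only the top E. coli dose separates.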